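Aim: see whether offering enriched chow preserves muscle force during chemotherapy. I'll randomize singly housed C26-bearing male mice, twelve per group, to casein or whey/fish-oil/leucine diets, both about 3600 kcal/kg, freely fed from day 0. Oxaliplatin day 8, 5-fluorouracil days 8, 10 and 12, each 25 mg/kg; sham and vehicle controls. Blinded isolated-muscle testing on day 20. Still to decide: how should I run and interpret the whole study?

If this study misled you despite good controls, one suspect would be food intake, since equal energy density doesn't ensure equal consumption. Fish oil can alter palatability, and chemotherapy suppresses appetite. But you are asking what happens when the chow is offered, so any change in eating is part of the effect you randomized. It would only undermine a claim that the ingredients act independently of intake. Pair-feeding is unnecessary for your aim, and single housing lets you measure consumption anyway.

Another suspect is which mice reach day 20. If the weakest are removed mainly from one arm, testing survivors could hide a benefit, and three or four losses out of twelve would matter. C26 cachexia can reach humane endpoints around then. Also, while 25 mg/kg is modest for 5-fluorouracil, it is well above the usual single oxaliplatin dose of roughly 5 to 10 mg/kg and could be lethal. Verify that figure, and unless it is already tolerated in your strain by your route, establish the dose in a small pilot starting lower.

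With the dose settled, run the freely fed comparison as designed. Randomize by starting weight, store the fish-oil diet cold and replace it frequently, and record intake allowing for spillage, body weight and tumour size. Set humane endpoints in advance and report every removal by arm. Make maximal tetanic force in one named muscle the primary outcome, comparing the two diets in chemotherapy-treated tumour-bearing mice. Muscle mass and force per cross-sectional area will distinguish more muscle from better muscle, while final tumour mass will show whether tumour burden also changed.

If the casein group loses force relative to shams and the enriched group loses less, conclude that offering the enriched chow preserves force during chemotherapy in this model. That conclusion covers the whole diet, including any effect on appetite, without identifying an active ingredient.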